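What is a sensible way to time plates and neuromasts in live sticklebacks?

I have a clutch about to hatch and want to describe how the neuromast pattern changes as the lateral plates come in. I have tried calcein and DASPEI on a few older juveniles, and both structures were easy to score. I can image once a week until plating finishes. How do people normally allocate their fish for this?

Best answer: The natural plan is to put every fish through both dyes weekly, but DASPEI is said to lose reliability on repeat use in the same stickleback. Unlabelled neuromasts would make additions look late. You might never notice, since the first neuromast on each plate normally fades from view anyway.

Divide the clutch instead. Keep about a fifth in individual tanks for plate histories, using nothing but 0.2% calcein for 10 minutes and two washes. That can continue weekly for roughly two months.

Draw a few of the remainder each week, from hatching until plating is complete. Each gets calcein, then a single 15-minute bath in 0.025% DASPEI a day or two later. Rinse it, image it and never return it to the sampling pool.

Line those fish up by plate count, and compare plated with bare segments for absent, midline-only and off-midline neuromasts. You will be inferring the sequence across animals.

Support for the warning is anecdotal, and not every lab agrees. To check your stock, compare weekly restained fish with first-time siblings at matching stages for the whole run.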